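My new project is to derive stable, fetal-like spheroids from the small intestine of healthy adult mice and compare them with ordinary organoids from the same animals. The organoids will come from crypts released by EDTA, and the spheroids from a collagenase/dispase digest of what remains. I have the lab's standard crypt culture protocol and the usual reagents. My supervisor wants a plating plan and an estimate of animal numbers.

Animal numbers hinge on how I seed the digest. Copying the crypt protocol would leave about two mice in three without spheroids, and tripling the order would merely pay for an avoidable failure.

The crypts can go straight into domes. The washed digest should go, in liquid EGF/Noggin/R-spondin medium, onto Matrigel that has already set. I must leave it for one hour at 37°C, gently remove whatever has not attached, and only then cover it with more gel. Putting gel underneath an embedded suspension would skip the attachment. Spreading may mimic injury and wake quiescent cells, although that is unproven.

I will feed with the same medium plus 10 µM Y-27632 for 48 hours, then use basal medium. Later passages need only domes, where true spheroids should keep growing without mesenchyme or added factors.

I can budget on most or all mice yielding. As only one laboratory's work supports that, a small pilot with split digests comes first. If animals fail, I will examine the attachment step before requesting more.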